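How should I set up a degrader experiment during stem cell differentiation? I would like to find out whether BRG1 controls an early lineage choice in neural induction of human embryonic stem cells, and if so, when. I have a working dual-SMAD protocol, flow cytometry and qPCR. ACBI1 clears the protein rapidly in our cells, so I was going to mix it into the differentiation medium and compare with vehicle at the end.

Most people add the degrader with the differentiation medium, and that can produce a false negative even if dosing never stops. With ACBI1, expect neural crest and dorsal markers when treatment begins a day before induction, but control levels when it begins at induction or afterward. Whether leftover BRG1 acts in the first hours or chromatin responds slowly is unresolved. Either way, deplete before giving the cue.

1. Put cells in pluripotency medium with 0.5 µM ACBI1 or matched DMSO on day −1.
2. Check spare wells on day 0 for absent BRG1 and preserved OCT4 and NANOG. This control addresses the worry that early dosing disturbs pluripotency.
3. Seed 200,000 single cells/cm² on Matrigel in induction medium with compound and 10 µM Y-27632. Supply fresh compound daily through day 9. This arm against vehicle is your main test.
4. Find how early treatment must begin by starting other wells on day 0, 1, 2 or 3 and dosing to the end.
5. Find how long it must last by starting on day −1 and washing out on day 0, 1, 2 or 3. Verify that BRG1 returns, which should take no more than a day.
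6. On days 6 and 9, assay PAX3 and MSX1 by qPCR, and count NGFR-positive cells lacking both SOX2 and PAX6. PAX6 alone can mask this minority.

Washout on day 2 or 3 should resemble continuous dosing. Expect to lose over half the crest cells with day 1 washout and essentially all with day 0 washout, so exposure must span the cue. Dorsal transcripts need less time. Pick the shortest schedule that reproduces continuous treatment for your readout.

These timings rest on one line and protocol, with leads under 24 hours untested, so map them in your cells. Because ACBI1 also removes SMARCA2 and PBRM1, confirm with SMARCA4 knockdown begun 72 hours before induction, expecting similar but not identical effects.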